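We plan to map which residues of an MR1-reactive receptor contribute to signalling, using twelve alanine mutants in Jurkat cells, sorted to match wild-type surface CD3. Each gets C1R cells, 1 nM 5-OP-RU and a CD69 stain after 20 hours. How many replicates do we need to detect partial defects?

Unequal expression is the usual worry, but your sorting covers that.

Look instead at the single, distant endpoint. A hindered process can make up lost ground if given long enough. Likewise, some genes are induced poorly at first when protein synthesis is blocked, then recover, probably through stress signalling and lost feedback, and so get classed as unaffected.

Your partly impaired mutants may reach the same CD69 plateau as wild type, and you would dismiss residues that matter. Extra wells would only measure that tie more precisely.

Stop the cocultures at about 4 hours, because overnight incubation can hide even a tenfold loss of early sensitivity. Start with triplicates, confirm that wild type is above background and still rising, and record intensity as well as percentage positive. Give every mutant a 4-hour anti-CD3 control, and use the scatter between independent early runs to decide on further replication.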